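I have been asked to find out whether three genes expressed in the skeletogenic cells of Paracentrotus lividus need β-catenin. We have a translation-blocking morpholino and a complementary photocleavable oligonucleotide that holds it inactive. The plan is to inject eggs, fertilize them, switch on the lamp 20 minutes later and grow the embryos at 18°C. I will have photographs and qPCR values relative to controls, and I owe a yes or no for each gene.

The usual approach would be to check that the embryos are animalized and then call any gene with steady transcript levels independent. That fails here. In this species, release at 20 minutes animalizes most embryos while leaving skeletogenic transcripts within twofold of controls, although a block before fertilization removes them. I could get convincing photographs and three wrong answers.

So the change that matters most is to have the morpholino active before I add sperm. These are my steps.

1. I will inject plain morpholino into unfertilized eggs and base my answers on that group, compared with controls.
2. If we keep the timed group, I will release with 365 nm light at 60 mW/cm² for 20 minutes. I must confirm that release before fertilization matches plain morpholino and silences a reporter carrying the target site.
3. That group needs irradiated uninjected and unirradiated injected controls. Up to about 40% of the latter may gastrulate late.
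4. I will collect at 10 and 15 hours to tell activation from maintenance.
5. I will measure *tbr* and *foxA* beside my three genes. The early block should remove both. Losing only *foxA* would show that the morpholino acted without showing how promptly, since even release at 4 hours removes it.
6. I will add in situ hybridization. After the 20-minute release, *tbr* sits in fewer, patchy cells that fail to ingress on time, and qPCR misses this.

A gene that disappears under the early block gets a yes, whatever the timed group shows. A gene gets a no only if its level and pattern survive an early block that removes both markers. I will give no verdict from unchanged expression in the timed group alone.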